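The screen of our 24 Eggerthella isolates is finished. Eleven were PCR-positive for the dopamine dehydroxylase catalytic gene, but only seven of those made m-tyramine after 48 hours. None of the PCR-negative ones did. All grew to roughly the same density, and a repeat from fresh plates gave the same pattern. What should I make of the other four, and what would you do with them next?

The four most likely carry a poorly active variant of the enzyme. In Eggerthella, dadh presence predicts dopamine metabolism less well than residue 506, which is typically arginine in active strains and serine in inactive ones. Similar growth and a matching repeat make a real strain difference likely.

I'd first sequence the full gene from all eleven positives and see whether that position separates the seven from the four. Sanger sequencing across the site is quickest, but whole genomes are worth it if affordable, because they also reveal truncations and the neighbouring genes.

If residue 506 doesn't explain it, consider these in order:

- The locus may be damaged or incomplete. A short PCR product can miss a frameshift, an insertion or a lost partner subunit, so compare the whole cluster with an active isolate. Include the five accessory genes, dadhD to dadhH, since losing even the helicase-domain or hypothetical gene can abolish activity. Damage to the predicted membrane anchor, dadhC, is less likely to explain it.
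- The gene may not be induced. Run RT-qPCR on growing cultures with and without about 0.5 mM dopamine, alongside an active strain. Failure to induce points towards the promoter or regulator.
- The primers may have amplified a relative. Eggerthella carries many similar molybdenum enzymes, and the amplicon sequence will show whether you need more specific primers.
- Conversion may simply be slow. Sample at two, four and seven days by LC-MS, including an active isolate and uninoculated medium. Measure dopamine as well as m-tyramine, since loss without product suggests oxidation or another route.

If the variant tracks perfectly with activity and your aim was to classify the isolates, you can stop there and report them as gene-positive with no detectable conversion under your conditions. To show causation, introduce an active strain's dadh with its partner genes into one of the four, if it is transformable, and compare it with the inactive allele. Confirm a damaged accessory gene by supplying an intact copy, as requirements may vary with the host.

Keep all four stocked, as they make useful natural negative controls, and design future screening primers to span residue 506.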